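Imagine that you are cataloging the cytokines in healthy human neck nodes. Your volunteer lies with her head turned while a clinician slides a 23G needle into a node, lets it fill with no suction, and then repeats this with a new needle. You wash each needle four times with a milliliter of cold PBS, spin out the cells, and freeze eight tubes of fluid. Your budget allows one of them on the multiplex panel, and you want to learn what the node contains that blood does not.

Most of you would choose the first needle, especially if the second looked bloody. Choose the first wash of the second needle.

Each needle held just microliters, which you diluted about a hundredfold. Recover too little, and many cytokines vanish below detection. The second pass tends to recover more protein and give profiles that agree better across people. Don't pool the washes, because the later ones are weaker.

What about the blood? Note the color, then measure what blood contributes. Fill an identical needle from her fingertip, flush it with one milliliter of PBS, and process it the same way. Using the same detection rule, count the proteins that appear only in the aspirate. Expect plenty. If a whole needle of blood cannot produce those signals, a little carryover is a poor explanation. That suggests enrichment, although it does not prove the node secreted them.

The evidence for this preference is still modest. Test both first washes for that count, abundance, and agreement between donors, particularly with suction, different needles, other sites, or diseased nodes.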